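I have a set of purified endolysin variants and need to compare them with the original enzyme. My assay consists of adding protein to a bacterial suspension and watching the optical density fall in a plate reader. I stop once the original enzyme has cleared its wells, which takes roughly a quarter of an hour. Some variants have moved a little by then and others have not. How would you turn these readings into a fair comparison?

Turbidity falls when cells burst, which need not happen as soon as the enzyme starts cutting. Wall damage may have to accumulate first, though that explanation is unproven. The result is often a flat stretch, a steep fall and a lower plateau. Weak variants can stay flat for more than an hour and still kill about as well in the end, so your readings may cover only their waiting period.

Collect at least three hours of data, continuing until declining curves level off. Some endolysins need far less, but only your slowest variant can show that. Use equal enzyme concentrations, start near OD 0.6, read each minute and shake briefly every five minutes.

Correct for decay in enzyme-free wells, then fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. Here A1 and A2 are the starting and final plateaus, t0 is the midpoint and τ is the width. Compare lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ), as separate properties. Confirm delayed killing with viable counts against time-matched controls at about one and three hours.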